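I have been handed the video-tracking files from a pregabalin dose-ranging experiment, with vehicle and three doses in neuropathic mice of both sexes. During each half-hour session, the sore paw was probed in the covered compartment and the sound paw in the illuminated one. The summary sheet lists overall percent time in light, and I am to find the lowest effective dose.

Every dose is judged against vehicle, so I first need to know whether vehicle mice learned to leave the dark. Males might while females do not, with matching overall percentages. The evidence for that is slim, but I can check. I will subtract each control's percent time in light in the first five minutes from that in the last five, then examine individual changes, means and confidence intervals by sex. A sex without a rise gets reported as inconclusive at every dose, since including it would flatten the curve. I will pool only if both rise and behave alike.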